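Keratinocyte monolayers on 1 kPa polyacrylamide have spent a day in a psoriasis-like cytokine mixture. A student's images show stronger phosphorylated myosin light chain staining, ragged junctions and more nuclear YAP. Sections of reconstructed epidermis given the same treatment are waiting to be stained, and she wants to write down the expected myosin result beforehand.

Most would predict another increase, since the gel is soft. But signal depends on the structures carrying it. Monolayer myosin pulls on matrix adhesions, which inflammation enlarges, whereas suprabasal myosin relies on junctions, which inflammation weakens. Softness leaves that difference intact, so predict a decrease in tissue. Ragged junctions and nuclear YAP accompany either direction. Map the signal in untreated sections, then divide treated by control intensity, after subtracting background, within each model. The explanation is tentative and the evidence narrow, so confirm the direction in independent cultures.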